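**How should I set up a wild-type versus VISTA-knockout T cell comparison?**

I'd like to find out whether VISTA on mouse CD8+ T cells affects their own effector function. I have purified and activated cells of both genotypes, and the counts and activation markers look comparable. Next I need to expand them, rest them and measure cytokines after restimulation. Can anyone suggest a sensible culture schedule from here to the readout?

**Best answer**

Most people would split to 0.5–1 million cells/mL and rest the cells overnight before the assay. That gives good growth, but it can leave wild-type cells staining like knockouts. Mouse CD8+ T cells seeded under about 3 million/mL lose surface VISTA by the next day, while dense ones retain it for at least 72 hours. It is tempting to blame activation, but activated cells can actually raise VISTA and sustain it.

Here is what I would do.

1. Find your own minimum, since the 3 million figure comes from just one lab. Try wild-type cells at 0.5, 1, 2, 3 and 5 million/mL in the vessel you will use. Stain before seeding, a day later and at your planned endpoint, with knockouts defining background. Take the lowest density with intact staining and viability.
2. Above all, return to that density after every wash and split, including the final rest. At 3 million/mL, your maximum volume in mL is the live count in millions divided by three. For 21 million cells, that is 7 mL.
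3. Use 96-well plates, starting with 600,000 cells in 200 µL. If you need something bigger, also match cells per area (concentration × volume ÷ growth area) at about 2 million/cm². Nobody knows whether contact or a soluble factor is responsible, so avoid spreading cells over a big flask.
4. Check color and viability often, and swap some spent medium for an equal amount of fresh. This feeding advice, like the volume and area figures, is an educated starting point.
5. Restimulate both genotypes at the same high density. If the readout demands fewer cells, dilute at the last moment and keep it brief, because loss can begin within hours.
6. Stain parallel wells during the real experiment. Finding no difference between genotypes tells you little unless the wild type still had VISTA.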